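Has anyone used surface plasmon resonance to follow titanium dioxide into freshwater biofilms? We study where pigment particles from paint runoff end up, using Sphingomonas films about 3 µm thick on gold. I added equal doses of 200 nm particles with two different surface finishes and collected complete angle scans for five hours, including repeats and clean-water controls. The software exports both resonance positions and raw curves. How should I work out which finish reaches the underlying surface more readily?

Export the raw curves and follow how shallow the dip becomes. Pigment reaching the bottom few hundred nanometres should scatter light and raise the minimum reflectivity. Resonance position is ambiguous this early, because a film that loosens loses material from the same region. The angle can decline for longer than your whole run with or without penetration.

Fit a small window around each minimum and record its reflectivity, R, without stretching the curves to a common depth. Calculate R(t) − R(t₀), with t₀ at dosing, and subtract the same quantity for clean water. The finish with the faster, larger persistent increase is the stronger candidate, provided the difference exceeds the variation among your repeats.

You may notice a waveguide feature near the total internal reflection edge. Don't build the analysis on it, as it can disappear when the edge rounds, and rounding also happens with ordinary maturation.

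Support for this readout comes from a narrow range of conditions, so check your system by confocal imaging. Restructuring alone can raise R. If you can extend to 24–48 hours, an angle climbing above baseline would further support accumulation.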